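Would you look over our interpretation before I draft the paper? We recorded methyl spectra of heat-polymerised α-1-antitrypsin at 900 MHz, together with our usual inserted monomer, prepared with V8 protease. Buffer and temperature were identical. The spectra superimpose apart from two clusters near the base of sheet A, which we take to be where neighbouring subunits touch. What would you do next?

Your monomer was made with V8, which is Glu-C and cuts at P5–P4. Its inserted strand therefore lacks four residues, enough to move those very clusters by up to around 0.3 ppm without any subunit contact.

Remake it with bovine chymotrypsin, which cuts P1–P1′, and tolerate the considerable loss as covalent complex. Use a 1:1.5 molar ratio of protease to antitrypsin overnight at 37 °C, followed by inhibitors and anion exchange. Repeat the overlay with the free cleaved protein. If the clusters now coincide, drop the contact claim.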